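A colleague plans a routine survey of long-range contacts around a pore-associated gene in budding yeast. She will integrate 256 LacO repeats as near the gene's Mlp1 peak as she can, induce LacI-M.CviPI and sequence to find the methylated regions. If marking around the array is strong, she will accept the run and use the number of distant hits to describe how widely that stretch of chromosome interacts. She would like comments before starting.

A quick reading of this experiment could label the whole region as isolated when the short list reflects where the array sits. Yeast viewpoints within about 3 kb of a pore attachment yield several-fold to over tenfold fewer long-range contacts than those about 6–9 kb away. Local counts are much the same, so her quality check would pass.

She should move the array about 6–9 kb from the nearest Mlp1 peak, checking for peaks on both sides, and induce for two hours with 2 nM β-estradiol. The contacts will belong to that new site. Many will be general pore neighbours shared with unrelated viewpoints, and should not be credited to her gene.

She may ask why a few kilobases matter so much. The likely explanation is that tethered DNA moves less and meets fewer loci, though a large array might instead weaken the attachment beside it. Her choice of site is the same under either explanation.

I recommend going ahead with the relocated array and reporting the survey under its own position.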